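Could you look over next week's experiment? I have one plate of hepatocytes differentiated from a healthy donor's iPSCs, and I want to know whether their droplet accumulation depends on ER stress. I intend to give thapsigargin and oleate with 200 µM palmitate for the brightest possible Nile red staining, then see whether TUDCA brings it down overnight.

Spend that plate on 0 and 50 µM palmitate. The 200 µM load can erase a TUDCA response that is plain at lower loads, so dimmer staining is worth accepting. Give both groups 25 µM oleate and 1 µM thapsigargin, after 500 µM TUDCA or vehicle. Pair each load with albumin-matched wells receiving only the fatty acids, which reveal thapsigargin's share, and measure Nile red per cell at 18 hours. If TUDCA works, try an unrelated chaperone next, and claim ER stress dependence only if that lowers both droplets and stress markers.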